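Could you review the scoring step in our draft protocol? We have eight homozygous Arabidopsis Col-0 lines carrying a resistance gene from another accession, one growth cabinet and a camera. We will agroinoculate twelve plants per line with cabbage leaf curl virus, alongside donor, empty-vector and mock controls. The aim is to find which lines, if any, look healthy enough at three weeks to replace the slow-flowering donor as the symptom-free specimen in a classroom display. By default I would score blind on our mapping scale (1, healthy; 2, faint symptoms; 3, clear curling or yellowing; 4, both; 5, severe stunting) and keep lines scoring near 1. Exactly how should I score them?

Your score has to tell you whether an inoculated plant will look healthy to a class at three weeks, so the question is whether anything could earn a line a misleading score for that purpose.

A five-point scale is coarse, and it cannot distinguish a plant that restricts the virus from one that tolerates it. Either would serve as a symptom-free specimen, however, so measuring viral DNA would not change your choice. The scale also lumps together different kinds of moderate disease, but you would reject all of those lines anyway. The boundary you need, between healthy, faintly affected and obviously sick, is already there.

Failed inoculation could make a susceptible line look good. Col-0 normally shows strong symptoms with this virus, so your empty-vector plants, which I take to be inoculated Col-0 lacking the gene, will reveal a poor inoculation. If most of them become sick, twelve chance escapes in one line are implausible.

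The donor differs from your lines in background and flowering time, so its size and leaf shape are an imperfect standard. The mocks show what healthy plants look like in the same cabinet at the same age, including any damage from the inoculation procedure. An introduced resistance gene could itself cause stunting or yellowing, which would confuse a study of resistance, but a plant that looks ill for that reason is equally unsuitable for your display. Cabinet position is unlikely to mimic the contrast between a healthy rosette and a curled, yellow one, and blind scoring takes care of your expectations.

I see little risk of your default picking the wrong line. Go ahead as drafted: score each plant blind from 1 to 5 at three weeks, and keep the lines whose plants sit at or near 1 while the susceptible controls are clearly diseased.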